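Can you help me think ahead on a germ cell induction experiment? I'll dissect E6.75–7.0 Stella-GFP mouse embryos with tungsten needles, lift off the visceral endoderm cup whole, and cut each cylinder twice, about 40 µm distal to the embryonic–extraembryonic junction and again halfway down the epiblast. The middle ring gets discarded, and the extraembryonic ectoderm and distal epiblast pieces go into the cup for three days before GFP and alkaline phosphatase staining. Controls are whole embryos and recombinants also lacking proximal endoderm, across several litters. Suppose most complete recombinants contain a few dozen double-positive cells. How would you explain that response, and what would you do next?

Reading these cells as induced from distal epiblast requires that no existing germ cell precursors enter the recombinant. The first cut, however, lies 40 µm on the embryonic side of the junction, leaving a collar of proximal epiblast, a few cells deep, attached to the extraembryonic ectoderm. By E6.75–7.0, that region already contains Blimp1-positive precursors, so discarding the middle ring misses them. Roughly ten to twenty precursors dividing once or twice would supply the whole count, while distal epiblast is losing competence at this age.

The controls cannot expose this. Whole embryos show only that culture supports germ cells. Removing proximal endoderm could impair the survival or maturation of carried-over precursors, mimicking a requirement for induction. Absence of GFP at dissection would also be uninformative, because Stella switches on later, and neither final marker reveals a cell's origin.

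The likeliest explanation is therefore expansion of precursors carried in with the extraembryonic piece. The next experiment should combine Stella-GFP distal epiblast with nontransgenic extraembryonic pieces and endoderm, alongside the reciprocal combination and cups lacking distal epiblast. GFP-positive germ cells should mostly follow the genotype of the extraembryonic piece. Only those traced to the distal donor would demonstrate induction, which is better sought with younger epiblast, around E6.0–6.25, and a cut on the extraembryonic side of the junction.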